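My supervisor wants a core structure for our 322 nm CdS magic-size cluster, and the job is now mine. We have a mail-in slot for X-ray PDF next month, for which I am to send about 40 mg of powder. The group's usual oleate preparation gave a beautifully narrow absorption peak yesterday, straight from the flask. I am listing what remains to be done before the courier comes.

That spectrum was taken before any washing. Isolating oleate clusters can itself produce quantum dots, making the fitted core look too big and too ordered. I will remake ours using phenylacetic acid in the cadmium precursor. Reports of its benefit are mixed, so I must compare spectra across washing and drying, watching for shifts or added absorption at longer wavelengths.

Cool transit is another risk, since even dry clusters can slip to the 311 nm isomer at 15 °C. I will test holding temperatures, control them from drying through measurement, and request an absorption spectrum right afterward.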